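You might think that software which passes its exam has learned its subject. But a neural network taught to identify dyes from computer-made mixtures can excel on more of those, then overlook an entire dye in a real sample. It probably relies on fine colour differences that real mixing doesn't preserve. The exam repeats the lesson's simplification, and so cannot catch it.

Sports science has its own version.

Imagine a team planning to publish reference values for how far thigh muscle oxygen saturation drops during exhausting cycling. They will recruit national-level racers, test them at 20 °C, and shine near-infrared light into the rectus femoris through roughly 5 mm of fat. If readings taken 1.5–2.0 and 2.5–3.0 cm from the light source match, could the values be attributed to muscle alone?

Here the farther reading is the exam, and it simplifies just as the nearer one does, treating layered flesh as uniform. Since fat's saturation changes less during exercise, both readings probably understate the muscle's drop, and the reference values would inherit that error.

A match thus cannot show that fat matters little, even in racers. Measuring how light fades with distance cancels a thin filter like skin pigment, but not a layer millimetres deep. With no known sample to test against, the team should measure each rider's fat under the probe and plot both drops against it. They should also compare total hemoglobin, which is richer in muscle, so that a higher far reading hints at layers. If drops shrink as fat thickens, the values should be published alongside thickness and described as probably underestimates.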